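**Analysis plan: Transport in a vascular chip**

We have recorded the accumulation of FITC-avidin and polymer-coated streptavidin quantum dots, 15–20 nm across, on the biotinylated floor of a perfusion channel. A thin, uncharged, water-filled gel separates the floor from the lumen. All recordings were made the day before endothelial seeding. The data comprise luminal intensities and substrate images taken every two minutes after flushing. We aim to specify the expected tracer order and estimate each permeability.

We expect avidin to cross faster than the dots. Size rankings can fail across living endothelium, where these dots appear to pass through cell bodies while proteins use junctions. Our recordings precede seeding, so both tracers diffuse through the same water-filled pores, and the usual ranking applies.

We will fit captured intensity against time and calculate P = (dI/dt)(V/A)/I₀, where V/A is luminal volume per unit capture area and I₀ is the luminal signal from the same segment. We will interpret slower dot passage as ordinary size-dependent diffusion.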